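Recovery during an experiment can remove the very difference being sought. In mice given a heart-damaging compound, injury markers may rise in the blood and fall again before any illness shows, probably because release tails off and clearance is fast. Bleeding only sick animals then misses the damage.

A benefit can vanish too. The antioxidant tempol promptly lowers a chemical mark of protein damage in inflamed mouse skin, yet the mark returns within a day, possibly through fresh damage after the drug has gone. Both endpoints arrive after the signal has reverted.

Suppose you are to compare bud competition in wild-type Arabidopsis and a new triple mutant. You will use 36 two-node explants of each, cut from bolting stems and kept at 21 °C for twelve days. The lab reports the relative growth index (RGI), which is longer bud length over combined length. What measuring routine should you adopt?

Twelve days is long enough for an early imbalance to even out. RGI can rise and fall as the heart markers do, because in some genotypes the dominant branch arrests and the inhibited bud catches up. The mutant would then be wrongly labeled a weak competitor. Unlike tempol, whose effect can be caught soon after injection, buds offer no validated early sampling time.

1. Measure both buds daily.
2. Count a bud as active above about 2.5 mm/day, and calculate RGI only for explants with an active bud.
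3. Plot top against bottom length for each explant, joining the days.
4. Where a path leaves an axis sharply for the diagonal, check whether the second bud started as the first slowed. If so, record sequential growth.
5. Accept a low final RGI as weak competition only where the buds grew at the same time.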